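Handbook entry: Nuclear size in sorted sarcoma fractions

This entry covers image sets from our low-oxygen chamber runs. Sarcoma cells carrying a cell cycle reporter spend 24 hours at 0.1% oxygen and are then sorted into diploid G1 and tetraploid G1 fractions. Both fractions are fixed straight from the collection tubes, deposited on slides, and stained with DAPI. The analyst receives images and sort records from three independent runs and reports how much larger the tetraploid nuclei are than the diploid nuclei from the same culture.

These data arise when the sorter separates cells by their current DNA content and fixation preserves their nuclei for imaging. Each slide therefore records a fraction as it was at collection.

When fractions are expanded after severe hypoxia, the sorted diploids can develop enlarged nuclei over later passages. Dividing by their median can then hide enlargement, and a never-exposed, passage-matched reference is needed. Here the cells were fixed straight from the tubes and had no opportunity to divide or drift. Use the diploid fraction from the same run as the reference, as usual.

1. Review the purity records and reporter gates. Diploid G2/M cells have the same DNA content as tetraploid G1 cells, and mixing them would blur the comparison.
2. Confirm that both slides were prepared and imaged alike, because differences in flattening change projected area.
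3. Segment all images with the same settings. Exclude debris, touching nuclei, and nuclei cut by the image edge, since their outlines give false areas. Keep intact large nuclei.
4. Find the median diploid area for each run. The median resists occasional segmentation errors.
5. Express each nucleus as log2(area / diploid median from that run). Zero then represents a typical diploid nucleus, and one represents twice its area.
6. Choose common histogram bins from the pooled values, so that the two distributions can be compared directly.
7. Report the ratio of medians and the proportion of tetraploid nuclei above the diploid 95th percentile. These describe the typical shift and the degree of separation. For scale, doubling volume at constant shape increases area about 1.6-fold.
8. Show the three runs separately before summarizing them, because the independent sort is the replicate.

Label the result as the size difference at the time of sorting.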